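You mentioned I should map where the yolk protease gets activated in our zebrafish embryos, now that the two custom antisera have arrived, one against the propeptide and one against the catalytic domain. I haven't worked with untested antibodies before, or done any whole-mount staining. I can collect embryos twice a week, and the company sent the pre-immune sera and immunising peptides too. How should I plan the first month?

Spend the month validating the antisera, aiming for a pilot map at the end. Yolk is autofluorescent and sticky, so convincing signal can be background.

- In week one, collect stages from well before to after the expected activation, freezing some and fixing others in 4% paraformaldehyde overnight at 4°C. Blot with each antiserum and its pre-immune serum at 1:1000, without deyolking. Both antisera should detect precursor, but only the catalytic antiserum should detect the mature enzyme.
- In week two, learn whole-mounts using an established antibody. Dechorionate, permeabilise with 0.5% Triton, block in 5% goat serum, and incubate overnight at 4°C with each antibody, washing for several hours after each.
- In week three, try each antiserum at 1:200, 1:500 and 1:2000 on ten embryos apiece. Include pre-immune, secondary-only, unstained and peptide-blocked controls.
- In week four, repeat the best conditions across stages, with matching blots. Include a stage with only precursor on a reducing blot, if there is one. If both antisera share a host, stain siblings separately.

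Order CRISPR guides now, because peptide blocking alone cannot prove specificity, though maternal protein may persist in crispants. If background stays high, affinity-purify the sera, and if only the yolk surface stains, use cryosections.

Treat catalytic staining without propeptide as candidate activation, since a hidden epitope looks identical. If the precursor-only stage shows the same mismatch, or you have no such stage, label those regions "propeptide not detected" until blots of dissected tissue confirm cleavage.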